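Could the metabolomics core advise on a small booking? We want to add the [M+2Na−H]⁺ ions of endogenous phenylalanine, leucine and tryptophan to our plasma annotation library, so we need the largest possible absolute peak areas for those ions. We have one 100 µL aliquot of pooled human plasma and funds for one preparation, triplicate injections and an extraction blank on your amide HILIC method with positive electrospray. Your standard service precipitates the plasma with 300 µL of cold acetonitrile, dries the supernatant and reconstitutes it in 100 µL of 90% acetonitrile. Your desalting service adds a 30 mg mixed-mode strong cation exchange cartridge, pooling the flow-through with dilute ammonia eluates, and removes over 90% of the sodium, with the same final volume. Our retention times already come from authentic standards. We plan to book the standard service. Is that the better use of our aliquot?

The ion you want contains two sodium atoms, so my first thought is that desalting removes one of its ingredients. Desalting often improves protonated signals, partly by returning analyte from sodium adducts to the protonated form, and that would work against you.

I do have to ask whether plasma supplies too much sodium, though. Adduct formation should rise with sodium only up to a point, after which salt clusters and poorer spraying suppress everything. The adduct could then make up a larger share of the signal while its absolute area falls. Plasma has about 140 mM sodium against roughly 0.1 mM of each amino acid, so even a tenth of it sounds like plenty, which makes a real case for the cartridge.

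However, what counts is the sodium arriving in the spray with each amino acid. Sodium salts dissolve poorly in 90% acetonitrile, so I expect some to stay behind at reconstitution. The amide column then retains sodium and releases most of it in its own band, while these three relatively hydrophobic amino acids elute fairly early. Unless they sit in the middle of that band, they will see only a small part of the injected salt. Under those conditions I expect an ion needing two sodiums to be limited by supply, and removing over 90% would probably shrink it. Direct overlap with the band is the main way I could be wrong.

I also see little else for the cartridge to offer. The final volume is the same, so it provides no concentration gain. Pooling the flow-through with the ammonia eluates should recover much of the amino acid, but cannot improve on the amount loaded. Identification is already supported by your standards' retention times together with accurate mass, and the blank will reveal background from the preparation. Triplicate injections are enough to show that the peaks repeat.

I am fairly confident, though not certain, that the standard service will give the larger areas for these ions, so I would book it as you planned.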